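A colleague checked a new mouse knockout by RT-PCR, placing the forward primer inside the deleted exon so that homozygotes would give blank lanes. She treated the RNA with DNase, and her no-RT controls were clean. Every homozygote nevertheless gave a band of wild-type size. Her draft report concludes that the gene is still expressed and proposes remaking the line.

Search the genome for retrocopies and sequence that band before remaking anything. Retrocopies are spliced mRNAs reinserted elsewhere as DNA. They survive the deletion and can retain both primer sites, so a transcribed copy gives a wild-type-sized product in a true null. DNase and no-RT controls cannot exclude its RNA. She should search with the spliced mRNA for intronless matches, align them with the parent, and sequence several clones of the knockout product. Copy-specific variants explain the band, whereas truly parental sequence points to contamination, misgenotyping or incomplete deletion.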